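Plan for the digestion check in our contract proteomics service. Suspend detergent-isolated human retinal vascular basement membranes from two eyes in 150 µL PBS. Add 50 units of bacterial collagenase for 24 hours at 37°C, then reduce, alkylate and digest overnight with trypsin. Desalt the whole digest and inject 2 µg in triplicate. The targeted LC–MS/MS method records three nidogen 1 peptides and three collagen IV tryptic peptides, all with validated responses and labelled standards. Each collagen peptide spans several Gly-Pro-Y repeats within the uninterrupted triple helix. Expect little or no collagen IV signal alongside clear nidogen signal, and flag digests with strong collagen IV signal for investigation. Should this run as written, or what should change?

Trypsin-based quantification normally depends on the target sequence surviving intact until trypsin releases it. Here I want the collagen targets to fail that condition. Bacterial collagenase cuts before glycine in Gly-Pro-Y repeats, and each monitored peptide spans several of them, so a single internal cut removes its precursor mass. The collagen fragments stay in the whole digest, but the method won't count them. If I were monitoring the noncollagenous NC1 domain, strong signal would be normal after successful digestion, but all three peptides lie in the uninterrupted helix.

Could the enzyme simply fail on this material? Adult human basement membrane is cross-linked, and PBS supplies no added calcium, which helps stabilize collagenase. Still, there is no chelator in the plan to strip its bound metals, and 50 units for 24 hours is generous for the tiny amount of matrix from two retinas. Detergent isolation also leaves thin, exposed sheets. If a batch does digest poorly, reduction, alkylation and overnight trypsin should release surviving helical peptides, giving exactly the signal I intend to flag.

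I also need low signal to mean something. Proline hydroxylation and lysine glycosylation can hide collagen peptides from a targeted method, but these responses are validated, and the labelled standards will reveal suppression or instrument failure. Nidogen 1 has no collagenous helix, so it should survive to yield its tryptic peptides, showing that basement membrane was present and trypsin worked. Because I desalt everything, I won't discard released nidogen with a supernatant.

Collagenase peptides will make up some of the 2 µg injected, but nidogen is abundant in this matrix and should remain easy to detect. Triplicate injections measure only instrument repeatability, which is adequate for a check on each digest.

I'll run it as written. I am fairly confident that good digests will show clear nidogen with little or no signal from these collagen IV peptides, and that strong collagen signal is the right trigger for investigation.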